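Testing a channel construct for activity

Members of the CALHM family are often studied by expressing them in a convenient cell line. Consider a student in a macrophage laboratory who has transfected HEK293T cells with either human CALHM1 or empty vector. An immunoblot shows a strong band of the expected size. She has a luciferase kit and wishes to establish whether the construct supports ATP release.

Brief calcium removal is misleading for CALHM6, which probably remains intracellular until recruited and is assayed over hours of macrophage stimulation. This construct encodes CALHM1, which reaches the surface and opens when external calcium falls, so the standard assay applies. Incubate both cultures for 20 minutes in either normal saline or calcium-free saline with 5 mM EDTA. Measure supernatant ATP against standards in each buffer, ensuring that the luciferase has excess magnesium. Subtract the chelation-induced increase in vector cells from that in CALHM1 cells, and check LDH to exclude lysis.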